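Does a fluorescent cell always make its own fluorescence? In plant roots, some mCherry intended for the endoplasmic reticulum remains free and moves into adjoining cells. Their faint glow mimics gene activity that may not exist. Any label able to travel can misrepresent where it came from.

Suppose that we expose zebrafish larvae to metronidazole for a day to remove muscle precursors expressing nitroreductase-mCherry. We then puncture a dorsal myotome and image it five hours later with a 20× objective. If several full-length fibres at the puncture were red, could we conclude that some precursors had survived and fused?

That inference assumes that colour arrives only with its owner, yet loose protein can mark bystanders. Dying precursors correspond to the expressing root cells, and damaged fibres to their glowing neighbours. We would risk inventing survivors.

Wounding after ablation can temporarily redden existing fibres, probably through uptake of spilled mCherry, so this image proves neither survival nor fusion. Root cells are sorted by where the signal sits inside them, but fibres must be sorted by timing.

1. Image the same myotomes before injury, hours later and daily for three days, alongside vehicle and unwounded controls.
2. Exclude and report fibres that were already red or that redden early and fade.
3. Count only lasting label appearing from about one to two days.
4. Assess survival separately by counting intact mononucleate precursors, omitting fast-moving, debris-filled phagocytes.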